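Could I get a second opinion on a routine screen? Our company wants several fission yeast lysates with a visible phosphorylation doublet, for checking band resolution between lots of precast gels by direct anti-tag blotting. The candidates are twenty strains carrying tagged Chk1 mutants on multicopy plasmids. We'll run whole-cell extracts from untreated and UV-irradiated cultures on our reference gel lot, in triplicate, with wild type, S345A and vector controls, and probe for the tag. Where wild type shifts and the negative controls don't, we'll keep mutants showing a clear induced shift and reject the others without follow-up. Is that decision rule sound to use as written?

The first thing I'd wonder about is the multicopy plasmids. The familiar Chk1 shift is usually seen at native expression, and excess protein could leave the phosphorylated form as a small fraction beside a heavy lower band. But your wild type control tests whether the shift is visible in your system, and any mutant whose doublet is swamped would make a poor gel standard anyway.

Next, a mutant might fail to shift because of instability, copy number or altered growth, without having any specific defect in phosphorylation. That would matter if you were assigning functions to residues. You only need several usable lysates, so a mistaken rejection costs you one candidate out of twenty. The same goes for discarding a mutant with a constitutive doublet.

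Could you keep something misleading? A degradation product or cross-reacting band can resemble a doublet, but it is unlikely to appear reproducibly above the main band only after UV, while vector and S345A stay negative. Direct blotting also means you aren't depending on mutants behaving equally in an immunoprecipitation or kinase assay.

Finally, the separation depends on gel chemistry, which is the very property you want to monitor. Selecting on the reference lot, with the extract type and detection you'll later use, makes the screen a direct test of fitness for the job.

I'm confident the rule is sound for this purpose. Go ahead as written.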